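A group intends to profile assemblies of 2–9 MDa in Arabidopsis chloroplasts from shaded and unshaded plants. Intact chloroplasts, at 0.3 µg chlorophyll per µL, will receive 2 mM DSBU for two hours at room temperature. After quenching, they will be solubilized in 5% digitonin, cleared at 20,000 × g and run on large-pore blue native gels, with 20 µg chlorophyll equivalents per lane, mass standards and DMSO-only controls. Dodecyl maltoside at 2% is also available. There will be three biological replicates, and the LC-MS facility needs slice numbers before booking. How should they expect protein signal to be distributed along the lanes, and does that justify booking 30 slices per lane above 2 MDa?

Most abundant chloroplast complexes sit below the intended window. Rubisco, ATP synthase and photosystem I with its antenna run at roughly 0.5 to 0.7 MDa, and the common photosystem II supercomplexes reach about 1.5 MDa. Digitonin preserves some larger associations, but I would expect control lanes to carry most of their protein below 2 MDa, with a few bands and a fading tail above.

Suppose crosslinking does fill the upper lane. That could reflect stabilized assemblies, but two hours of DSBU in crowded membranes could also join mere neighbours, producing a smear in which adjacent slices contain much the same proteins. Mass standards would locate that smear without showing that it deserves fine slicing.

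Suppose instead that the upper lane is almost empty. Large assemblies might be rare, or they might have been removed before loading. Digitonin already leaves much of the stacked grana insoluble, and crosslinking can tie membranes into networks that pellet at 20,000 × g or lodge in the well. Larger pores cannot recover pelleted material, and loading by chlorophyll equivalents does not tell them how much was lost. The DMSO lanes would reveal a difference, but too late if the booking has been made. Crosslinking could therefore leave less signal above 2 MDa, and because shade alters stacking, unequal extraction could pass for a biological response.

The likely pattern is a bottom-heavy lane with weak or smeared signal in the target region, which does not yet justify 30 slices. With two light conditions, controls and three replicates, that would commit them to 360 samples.

Does the detergent still need to be mild once the assemblies are covalently linked? A denaturing one might release material that digitonin leaves behind, although a continuous network would resist both. Argument cannot say which applies. The evidence from experiments, which is limited, is that DSBU-treated chloroplasts can largely resist even 5% digitonin, that dodecyl maltoside releases mostly material below 2 MDa, and that SDS recovers more at apparent masses of 2–9 MDa.

They should hold the booking and pilot SDS against digitonin on one crosslinked preparation. The empirical recipe is 1–2 mM DSBU, then 1% SDS for 20 minutes at room temperature and two minutes at 20,000 × g. The SDS extract goes on its own large-pore gel at 20 µg chlorophyll equivalents, with no Coomassie and 0.1% SDS in the cathode buffer. They should include an uncrosslinked SDS lane to show that the upper signal depends on the links, and compare a few broad slices by LC-MS, since staining can understate recovery. Thirty slices are worth booking only if that region proves well populated.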